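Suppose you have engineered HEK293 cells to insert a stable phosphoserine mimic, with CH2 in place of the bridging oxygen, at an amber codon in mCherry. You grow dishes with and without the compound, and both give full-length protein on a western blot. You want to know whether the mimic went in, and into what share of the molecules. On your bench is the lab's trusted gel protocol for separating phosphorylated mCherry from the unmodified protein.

You will need a Phos-tag gel, but you should stop it sooner than that protocol says. You might reason that a phosphonate has a higher second pKa, binds the gel more weakly, and needs extra time to emerge between serine and phosphoserine. In fact, this analog can run far above both. It can be well clear while they are still together, and if you wait for them to part, its band spreads out and you underestimate it.

So begin by making three mCherry standards in E. coli, with serine, phosphoserine or the analog at your site. Load them next to your fed and unfed samples.

Start with an 8% gel at 25 mA for roughly 100 to 120 minutes. You want the earliest point at which the analog standard is tight and well separated. If you see a smear, reduce the time before changing anything else. Serine and phosphoserine will travel together, and that is fine. Should you need them apart, give them a second, longer gel.

Next, blot all of the resolving gel, including the top. Look for a high band that lines up with the analog standard and appears only with feeding. Divide its intensity by the sum of the upper and lower bands, and you have the incorporated fraction. Repeat this across analog concentrations, and do not be surprised if half or more stays in the lower band. Dephosphorylation can leave serine there, and amber readthrough can insert glutamine, which is why full-length protein proved nothing.

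Now check your assignment. The bands should collapse into one on ordinary SDS-PAGE. Use tandem mass spectrometry to search for the analog, phosphoserine, serine and glutamine. With a natively phosphorylated protein, also run the wild type from the same cells.

The evidence for this large shift is narrow and its mechanism is unsettled, so let your standards establish the spacing.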